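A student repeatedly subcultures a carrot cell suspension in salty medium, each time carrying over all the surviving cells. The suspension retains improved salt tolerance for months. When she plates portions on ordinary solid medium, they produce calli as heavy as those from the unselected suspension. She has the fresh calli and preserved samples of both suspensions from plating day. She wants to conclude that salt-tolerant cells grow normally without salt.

**Why are the callus weights insufficient?**

Selection enriches tolerant cells without necessarily removing the others, and lasting tolerance does not prove purity. Salt-free medium imposes a new selection. Leftover parental-like cells could build almost every callus, giving normal weights even if the tolerant cells barely divided.

**What should she measure before drawing her conclusion?**

She needs a heritable marker of the enriched cells, so she should compare the suspensions by nuclear DNA content and copy number. If a distinct DNA peak exists, she should calculate that population's share of all nuclei at plating and compare it with its share in each callus. Doublets, G2 nuclei and genome doubling in culture can all mimic a tetraploid lineage, so ancestry needs a second marker. Growth can be credited only to populations she recovers.

**If the marked cells become rare, are they unable to form callus?**

That does not follow, because depletion shows only that they lost ground in this mixture on this medium. She should clone them, retest their salt tolerance, and plate them alone.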